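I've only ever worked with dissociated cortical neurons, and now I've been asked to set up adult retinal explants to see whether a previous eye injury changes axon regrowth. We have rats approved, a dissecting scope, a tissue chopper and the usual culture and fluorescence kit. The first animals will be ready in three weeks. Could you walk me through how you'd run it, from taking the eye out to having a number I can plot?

I'd count axons leaving explants on laminin, comparing injured, fellow and uninjured eyes. Practice on spare tissue now.

1. Coat coverslips with poly-D-lysine (100 µg/ml), then laminin (10 µg/ml).
2. Enucleate immediately after euthanasia. In cold Hibernate-A, remove cornea, lens and all vitreous, then free the retina.
3. Chop 500 µm squares, taking eight per eye at matched eccentricity.
4. Plate ganglion side down in barely enough Neurobasal-A with B27, glutamine and antibiotics to cover them, since floating pieces won't grow.
5. Incubate at 37°C in 5% CO2, top up gently next morning, and change half every two days.
6. On day six, fix in 4% paraformaldehyde and stain with Tuj1, GFAP and DAPI. Glia migrate out too, especially after ischemia, and some stain with Tuj1, so total Tuj1 area can overstate regrowth.
7. Count thin, GFAP-negative fibers crossing 250 and 500 µm from the edge, blinded, including those running along glia. Plot one mean per eye, paired by rat.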